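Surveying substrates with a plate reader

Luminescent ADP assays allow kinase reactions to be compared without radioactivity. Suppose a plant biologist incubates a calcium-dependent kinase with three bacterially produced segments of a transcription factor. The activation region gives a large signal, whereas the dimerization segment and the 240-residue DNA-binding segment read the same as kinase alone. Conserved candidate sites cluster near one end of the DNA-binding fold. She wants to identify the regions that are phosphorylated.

Whatever the detector, a misfolded substrate can read as background while containing a good site. The prevalence of such misses is poorly documented, so she should check directly. She should compare the DNA-binding segment with an internal piece of around 120 residues spanning the cluster, at equal molarity and with kinase-only and substrate-only wells. Reproducible, kinase-dependent signal from either keeps its conserved sites alongside those of the brighter region. Provisional exclusion requires negative results from short, soluble pieces. Mass spectrometry should confirm any site, including in native protein, where it might be buried.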